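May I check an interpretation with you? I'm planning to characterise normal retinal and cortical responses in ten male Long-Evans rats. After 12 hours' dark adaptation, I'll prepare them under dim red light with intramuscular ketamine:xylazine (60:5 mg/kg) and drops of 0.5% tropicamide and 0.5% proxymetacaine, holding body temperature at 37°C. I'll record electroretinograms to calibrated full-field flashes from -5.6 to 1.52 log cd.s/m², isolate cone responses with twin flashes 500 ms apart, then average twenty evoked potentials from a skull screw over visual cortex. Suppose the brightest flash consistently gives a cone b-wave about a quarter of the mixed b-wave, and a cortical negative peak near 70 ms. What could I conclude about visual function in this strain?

Let's start with what these methods assume. Flash electroretinograms and evoked potentials are read as measures of normal function in awake people, who have a substantial cone system and an undrugged cortex. We have a rod-dominated animal under anaesthesia, so we should check both differences.

First, does the twin flash isolate cones? Only about 1% of rat photoreceptors are cones, so even slight rod recovery would inflate the second response. However, our brightest flash is about 33 cd.s/m² through a dilated pupil, which should keep rods largely suppressed at 500 ms while cones mostly recover. A quarter-sized b-wave is plausible because it reflects amplified bipolar cell activity. We can accept it as predominantly cone-driven at that intensity.

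Second, are these the responses the rat would normally produce? Ketamine blocks NMDA receptors, which contribute to inner retinal, thalamic and cortical transmission. Xylazine activates α2 receptors, reducing arousal and transmitter release, and it also raises blood glucose. At an anaesthetic dose, we are necessarily altering the circuits that generate the cortical waveform. We should expect changed amplitudes and probably later peaks, and a shift of just 10 ms would matter for a normal value of 70 ms. The retina is probably less affected, but rod and cone pathways needn't change equally, so taking a ratio doesn't guarantee cancellation. Holding 37°C prevents delays from cooling, but the drug effect remains in all ten rats, however consistent they look.

We can conclude that these rats have functioning rod and cone pathways and that signals reach the cortex. We should report the one-quarter ratio and 70 ms peak as values for male Long-Evans rats under 60:5 mg/kg ketamine:xylazine, useful as a baseline for identically anaesthetised animals. They don't establish the strain's normal waking response size or timing. For that, we need conscious recordings with implanted electrodes, ideally comparing the same rats awake and anaesthetised.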